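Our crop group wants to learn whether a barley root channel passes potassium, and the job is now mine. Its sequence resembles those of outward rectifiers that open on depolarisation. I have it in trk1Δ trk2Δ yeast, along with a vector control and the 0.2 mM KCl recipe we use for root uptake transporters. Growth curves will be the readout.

That recipe could make a working channel look dead. Mine is probably mostly shut in yeast, like hERG, which rescues around 5–10 mM but not at 1 mM. I need to select just below where the vector control begins growing.

I'll titrate washed cells of both strains from 0 to 100 mM KCl in my assay medium, sampling closely between 2 and 20. Then I'll take the largest reproducible growth-rate advantage that leaves the vector almost flat. Reports on hERG vary between labs, and barley may differ, so I'll verify any window with fresh transformants.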